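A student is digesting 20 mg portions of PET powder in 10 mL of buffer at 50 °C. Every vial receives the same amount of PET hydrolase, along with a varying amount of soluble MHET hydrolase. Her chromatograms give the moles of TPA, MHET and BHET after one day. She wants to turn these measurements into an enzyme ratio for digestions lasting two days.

Compare doses at the intended harvest time, each against hydrolase alone at that same time. The reason follows from how the products arise.

Each solubilized PET repeat unit becomes one TPA, MHET or BHET molecule. With amounts in moles, conversion is therefore

X = 192.2 g/mol × (TPA + MHET + BHET)/0.020 g.

Turning MHET into TPA leaves this sum unchanged, so purity, TPA's share, can rise without any extra digestion.

Now write X(dose, t) = X(0, t) − L + G, where L is conversion lost to interference and G is conversion gained by relieving MHET inhibition. L can grow immediately, even at low doses. G grows only once MHET would have accumulated. Dividing by the control gives

R = 1 + (G − L)/X(0, t).

Thus R can fall with dose at 24 hours, yet peak above one at an intermediate dose near 48. Her one-day data cannot locate that peak.

Laboratories disagree on this pattern, so she should measure R at 12, 24, 36 and 48 hours, using MHET hydrolase to PET hydrolase molar ratios from zero to 1:1, then confirm the 48-hour winner independently.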